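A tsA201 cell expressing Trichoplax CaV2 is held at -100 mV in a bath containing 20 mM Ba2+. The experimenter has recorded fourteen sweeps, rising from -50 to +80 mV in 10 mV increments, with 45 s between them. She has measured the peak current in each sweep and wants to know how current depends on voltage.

Ba2+ currents through this channel diminish with successive pulses, even given minute-long rests at -100 mV. Sweep n therefore measures a(n) × I(V), where I(V) is the undiminished current and a(n) is the fraction remaining. Since voltage rises with n, these data cannot separate the two factors.

Recovering the curve requires constant a(n). Record again, stepping to -200 mV for 50 ms directly before each test voltage. This halts the decay, although nobody knows why. Verify that a(n) is constant by repeating one voltage and checking that the peaks stay level.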